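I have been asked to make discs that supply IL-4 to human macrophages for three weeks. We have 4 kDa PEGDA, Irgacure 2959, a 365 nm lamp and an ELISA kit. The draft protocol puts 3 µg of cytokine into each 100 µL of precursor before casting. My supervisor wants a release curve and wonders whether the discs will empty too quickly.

Before worrying about speed, I need to ask whether anything will come out. That dose is only 30 µg/mL, and photocuring so little protein can leave a percent or two detectable at best. Radical damage or tethering is the likely cause, although that is unproven. I will therefore add IL-4 to finished discs.

I will cure 10% PEGDA, 0.5% Irgacure and 5% 3-sulfopropyl acrylate potassium salt for ten minutes without oxygen. The anionic monomer should hold positively charged IL-4 for weeks, whereas output from neutral gels fades within days. Each disc gets five days in 5 mL PBS at 37 °C, sterilisation and three rinses. It then spends 24 hours at 37 °C in 500 µL of 2 µg/mL IL-4.

Uptake will be what I offered minus what remains, corrected with a gel-free tube. I will collect and replace all 2 mL of serum-containing medium at 2, 4 and 6 hours, daily through day five, then twice weekly. Finally, I will check late samples on macrophages against equally concentrated fresh IL-4 and blank-disc medium.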